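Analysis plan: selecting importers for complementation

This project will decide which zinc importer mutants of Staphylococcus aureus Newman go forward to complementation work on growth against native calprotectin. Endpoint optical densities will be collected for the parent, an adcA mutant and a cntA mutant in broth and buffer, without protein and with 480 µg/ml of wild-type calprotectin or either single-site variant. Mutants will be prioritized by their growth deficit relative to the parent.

Each density will be divided by the same strain's protein-free density, and mutant-to-parent ratios will be calculated for each protein. Proteins will not be pooled, because each imposes a distinct metal environment. In this assay, loss of AdcA impairs growth with the zinc-only variant but not detectably with wild-type calprotectin, although the latter binds zinc at two sites. Averaging across proteins, or choosing the largest deficit, would credit native calprotectin with a variant's effect. Variant ratios will be tabulated under their own names, and priority will be assigned from the wild-type ratios alone.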